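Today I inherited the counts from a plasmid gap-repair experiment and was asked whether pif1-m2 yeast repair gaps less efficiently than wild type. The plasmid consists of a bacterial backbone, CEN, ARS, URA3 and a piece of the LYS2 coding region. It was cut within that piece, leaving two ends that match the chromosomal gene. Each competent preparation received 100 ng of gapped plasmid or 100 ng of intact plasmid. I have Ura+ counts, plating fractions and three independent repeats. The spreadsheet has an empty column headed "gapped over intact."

An intact plasmid needs no repair, so its colony yield measures competence as long as each strain can establish and maintain it. That is what allows me to divide uptake out of the gapped-plasmid yield.

I pause at pif1-m2 because I know of an exception. A circular fragmentation vector that retains a telomere seed can give no transformants in that mutant, probably because of the repeats. In that setting I would need a seed-free control for every strain, including wild type.

Looking through the parts of this plasmid, though, I find no telomeric DNA. Both cut ends lie in LYS2, and repair restores a circle, so the design never needed a seed. The intact molecule is an ordinary centromeric plasmid, a type that does transform pif1-m2. I can fill in the column as intended.

1. I will match each gapped sample to the intact sample from the same competent preparation and look over the raw counts for entry errors or uncountable plates.
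2. I will divide each count by its fraction plated to obtain the yield of the whole transformation. Both tubes received 100 ng, so DNA mass cancels.
3. I will calculate efficiency as the corrected gapped yield divided by the corrected intact yield, separately for each strain and repeat.
4. I will divide the pif1-m2 efficiency by the wild-type efficiency from the same repeat.
5. I will plot the three relative values and give their mean and spread, keeping the raw counts in an accompanying table.

If the mutant is consistently lower, I will report reduced recovery of repaired plasmids after allowing for competence. If the repeats scatter around one, I will say that no difference was detected at this precision. The existing controls are sufficient for that comparison.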